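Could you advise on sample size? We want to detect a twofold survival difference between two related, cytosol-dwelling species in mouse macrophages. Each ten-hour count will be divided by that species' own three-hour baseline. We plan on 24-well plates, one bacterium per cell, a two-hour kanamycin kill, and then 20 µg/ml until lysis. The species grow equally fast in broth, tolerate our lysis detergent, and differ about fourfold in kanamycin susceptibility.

Unequal uptake is what people usually ask about, and your separate baselines already allow for it.

What affects my answer is that the same background treatment is being applied to two groups that respond to it differently. Identical handling cancels a side effect only when both groups feel it equally. Otherwise it leaves a systematic gap, and replication just makes that gap more convincing.

Your background treatment is the seven hours of kanamycin, some of which probably reaches the bacteria as the macrophages take in fluid. It can reduce both intracellular populations, and the susceptible one more. You could obtain a highly significant difference between species that multiply equally well when left alone. Finding that 20 µg/ml barely kills them in medium would not rule this out.

So remove the maintenance dose before estimating your variance. After a kill shown to be complete for both species, wash three times with 1 ml of warm drug-free medium, take the baseline, and add 500 µl of antibiotic-free medium to the remaining wells. Budget extra agar for supernatants after washing, at intermediate times and just before lysis, since their counts per well must stay small relative to the lysates. Pilot this in triplicate wells on three separate days. Then calculate your sample size from the day-to-day scatter of the difference in log survival ratios under those drug-free conditions.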